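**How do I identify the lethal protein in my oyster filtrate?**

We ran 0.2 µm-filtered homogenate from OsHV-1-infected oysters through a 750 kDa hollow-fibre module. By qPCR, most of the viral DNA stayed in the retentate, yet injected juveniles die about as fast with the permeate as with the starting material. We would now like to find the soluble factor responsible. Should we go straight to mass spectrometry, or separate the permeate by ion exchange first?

**Best answer**

Hold off on both, because virus could explain those deaths. Despite its size, about 5% of OsHV-1 can cross 750 kDa fibres, and a twentieth of a strong inoculum can still saturate mortality. Multiply your permeate's genome concentration by the injected volume to see what each juvenile received. Then refilter at 500 kDa, repeat the qPCR and compare survival against the old permeate and seawater. That cutoff has little validation, so go tighter if viral DNA and deaths persist. If killing disappears along with the virus, you have no evidence for a lethal protein.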